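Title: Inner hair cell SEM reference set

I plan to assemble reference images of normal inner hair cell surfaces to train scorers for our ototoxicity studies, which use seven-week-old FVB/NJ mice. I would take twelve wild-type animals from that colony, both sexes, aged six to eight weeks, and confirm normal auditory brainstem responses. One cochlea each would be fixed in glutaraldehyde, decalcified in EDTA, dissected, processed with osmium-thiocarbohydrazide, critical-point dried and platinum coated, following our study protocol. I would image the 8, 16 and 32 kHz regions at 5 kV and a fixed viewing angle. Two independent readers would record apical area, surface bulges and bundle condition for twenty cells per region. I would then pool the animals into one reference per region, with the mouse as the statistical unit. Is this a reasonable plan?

A reference like this has to show what an untreated cell looks like after your processing, so I am considering what each step leaves on the surface. Glutaraldehyde fixation can produce apical blebs if it is delayed or osmotically mismatched, and these could resemble drug injury. However, your study specimens undergo the same protocol, and the readers will record bulges explicitly. That teaches scorers the background level they need to recognize, without assuming that every bulge existed in life.

EDTA removes calcium from more than bone, and calcium chelation breaks tip links in living bundles. Here it follows crosslinking, and you are scoring overall bundle condition, so I see little threat. Critical-point drying shrinks tissue, making apical areas smaller than living values, but the comparison is with equally dried cells. Osmium-thiocarbohydrazide and platinum thicken fine structures, though roughly nanometers to tens of nanometers of deposit hardly matter across a surface several micrometers wide. They also limit charging at 5 kV, while the fixed viewing angle keeps foreshortening reasonably consistent.

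I then wonder whether the animals are suitably normal. FVB/NJ mice are albino and develop retinal degeneration, but neither implies damaged inner hair cells at this age. They match your experimental colony, and brainstem responses will screen out unexpected hearing loss. By six weeks the bundles are mature, and eight weeks is early for age-related damage, so that range brackets your study age sensibly.

Pooling could hide real variation if it mixed cochlear positions, but you keep the three frequency regions separate. I have no strong reason to expect sex differences in surface appearance large enough to require separate training sets. Using one cochlea per mouse also keeps preparation variation attached to the right unit.

I would go ahead as planned. I am fairly confident that the risk of misleading scorers is low, because the reference shares the strain, age and preparation of the specimens they will judge.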